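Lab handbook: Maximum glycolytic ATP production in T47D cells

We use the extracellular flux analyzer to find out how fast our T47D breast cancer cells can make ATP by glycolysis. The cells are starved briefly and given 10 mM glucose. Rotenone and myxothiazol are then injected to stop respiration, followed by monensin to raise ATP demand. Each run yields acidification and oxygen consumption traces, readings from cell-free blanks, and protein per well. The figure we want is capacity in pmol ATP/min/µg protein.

Stopping respiration removes respiratory CO₂, but the remaining acid may not all be glycolytic. After these drugs, cells given no sugar can show roughly a sixth of the glucose value. That estimate has a narrow basis and the cause is unknown, so measure it in our cells.

1. **Add glutamine-only and pyruvate-only wells.** Give them the same starvation, injections and timing as the glucose wells. Pre-drug readings are no substitute, because the signal may appear only after the drugs.
2. **Calculate proton production.** Subtract the cell-free blank, then divide acidification (mpH/min) by each medium's own buffering power (mpH/pmol H⁺), since media can buffer differently.
3. **Subtract respiratory acid.** For glucose at pH 7.4, use 0.95 times mitochondrial oxygen consumption. This is zero after full inhibition, so the sugar-free floor survives it.
4. **Convert at one ATP per proton and divide by protein.** Call the glucose result G and each sugar-free result B. The conversion assumes negligible growth and is fully validated only for glucose.
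5. **Report G, B and B/G.** The ratio shows how far G may be overstated. Label B as apparent capacity, because it does not show that either fuel supports glycolysis.
6. **Calculate G − B within each independent experiment.** Present it as a sensitivity estimate, since the background may differ when glucose is present. Never subtract B from pre-drug rates.
7. **Calculate derived values with and without B.** Total capacity (glycolytic plus oxidative maxima) and flexibility indices inherit the floor, so trust conclusions that hold both ways.
8. **Check lactate if the absolute value matters.** Compare lactate release with proton production over the same interval in glucose and glutamine wells. Excess acid of about B in the glucose wells supports subtraction, while agreement argues against it. Avoid pyruvate here, because it can become lactate without net acidification.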